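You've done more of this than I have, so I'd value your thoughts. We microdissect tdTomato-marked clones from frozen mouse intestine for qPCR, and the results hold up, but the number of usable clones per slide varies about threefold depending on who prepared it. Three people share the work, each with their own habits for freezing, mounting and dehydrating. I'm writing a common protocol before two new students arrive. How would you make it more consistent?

I'd standardize freezing, thawing and water exposure first. tdTomato is soluble and leaks from unfixed sections during thawing and aqueous steps, so small differences in habit can change how many clones stay visible.

Before writing, have all three people process adjacent sections from one block, photographing them after mounting and after dehydration, and count clones blind. If the gap persists, adopt the best person's slide handling. If it vanishes, compare freezing and the gut regions sampled. Ask whether anyone snap-freezes before embedding, which costs tdTomato signal in brain and is worth checking in gut.

As a starting protocol, flush a defined segment with cold PBS, embed it fresh in OCT and freeze it in dry ice-cooled isopentane within a fixed time, say ten minutes. Cut at 10 µm and about −20°C onto precooled membrane slides, warming each section barely enough to stick and keeping it frozen until dehydration. Go straight into cold 95% ethanol for 30 seconds, then 100% twice for a minute each, air dry for two minutes and capture within 30 minutes. Use fresh ethanol, and move stored slides into it still frozen, because thawing and condensation smear the signal.

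If clones still fade, try 1 to 2 hours in cold 2% PFA, then sucrose, before freezing. That needs proteinase K extraction and qPCR revalidation, so switch only if necessary.

Define a usable clone with photographs, record clones per millimetre of gut, and have each student match an experienced colleague's count and reference gene Cq on a shared block.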